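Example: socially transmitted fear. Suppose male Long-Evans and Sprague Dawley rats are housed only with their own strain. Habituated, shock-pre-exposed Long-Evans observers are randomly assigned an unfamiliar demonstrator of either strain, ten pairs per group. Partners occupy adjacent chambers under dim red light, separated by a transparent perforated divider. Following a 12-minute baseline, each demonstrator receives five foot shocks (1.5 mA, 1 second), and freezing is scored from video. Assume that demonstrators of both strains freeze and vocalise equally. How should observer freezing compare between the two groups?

Start with what reaches the observer. It can hear the demonstrator's squeaks and ultrasonic calls, detect its jumps and subsequent stillness, and smell alarm odours through the divider. Having been shocked itself, it is primed to treat these cues as signs of danger. All your observers share a strain and history, and by your assumption the main signals are equal between groups.

The strongest reason to expect a difference is social familiarity. These observers have lived only with Long-Evans rats, and experience with a strain can influence whether a rat approaches or helps a stranger. Freezing, though, is a self-protective response, and another rat's alarm is useful whatever its strain. To change the outcome, an unfamiliar strain odour would have to make observers substantially discount a neighbour's reactions to five strong shocks. That seems unlikely in shock-experienced animals, especially as the demonstrators are individual strangers in both groups.

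A white Sprague Dawley might also be more visible than a hooded Long-Evans, or see its partner less well. Dim red light limits visual information for both strains, however, while sound and smell remain available. Any effect of poorer albino vision on the demonstrator's own freezing or calling is already excluded by your assumption. Finally, previous shocks could cause enough generalised freezing to conceal a difference, but it would have to approach the ceiling. Habituation makes that unlikely, and your 12-minute baseline would reveal it.

I would expect observer freezing to rise clearly above baseline once the shocks begin and to reach about the same level in both groups, with no appreciable advantage for same-strain pairs. Compare the increase from baseline between groups. Similar increases would support fear transmission across these two strains without prior familiarity, although a small strain preference could go undetected with ten pairs per group.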